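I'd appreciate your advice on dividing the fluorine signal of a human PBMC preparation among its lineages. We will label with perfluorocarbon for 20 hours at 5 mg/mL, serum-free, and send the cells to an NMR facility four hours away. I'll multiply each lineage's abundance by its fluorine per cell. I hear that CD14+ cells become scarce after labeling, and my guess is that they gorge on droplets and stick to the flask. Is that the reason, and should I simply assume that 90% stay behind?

Plan for the drop, but don't assume those cells stayed behind. In human PBMC handled this way, at least one emulsion lowers the measured CD11b+CD14+ fraction about tenfold without appreciably changing viability. Sticking is only one candidate, alongside selective death and reduced surface CD14. If CD14 merely dims, you would credit monocyte fluorine to the wrong cells.

Ship matched labeled and unlabeled cultures together. Count live monocytes against beads using CD45, CD11b, HLA-DR and CD64, regardless of CD14. Use that gate for measuring fluorine per cell too, and put the labeled count into your calculation.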